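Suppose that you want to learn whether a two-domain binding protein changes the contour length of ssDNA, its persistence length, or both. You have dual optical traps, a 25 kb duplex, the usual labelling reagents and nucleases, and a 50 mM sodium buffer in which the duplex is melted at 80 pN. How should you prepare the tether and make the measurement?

Begin by counting the chains that could bear force. A single-polymer fit assumes that one chain feels all of it. If a neighbouring chain becomes joined to it, each feels less, and the fit misreads their reduced stretch as a change in the polymer.

Force-melting alone usually leaves such a neighbour, the peeled complementary strand. A protein that couples the two would appear to compact DNA far more than it does. The evidence for such coupling is indirect, but its size is predictable.

With a contour length of 0.565 nm/nt, a persistence length of 0.72 nm and a modulus of 800 pN, the extensible freely jointed chain gives 0.60 nm/nt at 80 pN and 0.55 at 40 pN. Sharing the load could thus remove about 1.2 µm from this tether with neither strand compacted. Accordingly, label both ends of one strand, capture it, and digest the complement with exonuclease. Fit the bare tether, equilibrate with protein at high force, and record a rapid release curve. Fit that curve for both lengths, allowing for secondary structure below about 10 pN.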